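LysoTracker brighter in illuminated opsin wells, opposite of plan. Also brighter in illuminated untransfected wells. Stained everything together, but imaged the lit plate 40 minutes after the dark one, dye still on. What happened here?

Most likely the lit plate simply kept loading dye for an extra 40 minutes. LysoTracker signal can keep climbing while the dye is on, and the increase in untransfected wells shows that it doesn't need the opsin. Light or warming could contribute, but this run can't separate them from timing, so it doesn't tell you whether the opsin worked.

For the repeat, I'd change these things:

- Stagger staining so that every well gets the same time in dye, such as 50 nM for 30 minutes at 37 °C, and use identical imaging settings.
- Put lit and masked wells on one plate and alternate between them when imaging.
- Keep the light on until imaging, since lysosomes can reacidify within minutes, and use a LysoTracker colour that it won't bleach.
- Include 100 nM bafilomycin for an hour to show what lost acidity looks like.

The quickest check is to image one unlit plate after staining and again 40 minutes later, dye still on. A similar rise confirms timing. If lit untransfected wells remain brighter with timing matched, check medium temperature and reduce the light.

You can also compare the opsin to untransfected ratio within each existing plate. A lower ratio in the lit plate would hint at a real effect. For small pH changes, switch to a ratiometric dextran.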